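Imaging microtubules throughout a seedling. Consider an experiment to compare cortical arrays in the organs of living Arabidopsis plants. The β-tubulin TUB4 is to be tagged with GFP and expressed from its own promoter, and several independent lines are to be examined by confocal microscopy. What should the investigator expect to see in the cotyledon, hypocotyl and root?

The shoot organs will show cortical filaments, but the root will show diffuse cytosolic fluorescence. This contrast recurs from line to line. Root cells do have microtubules, as anti-tubulin staining reveals, but the fusion incorporates poorly into them. Selecting lines by their shoots therefore fails to secure a root reporter.

Substituting alanine for threonine 166 produces strong root labelling and also strengthens labelling in shoots. The kinase NEK6 phosphorylates this residue in vitro, and phosphorylation probably excludes the wild-type fusion from root arrays. The benefit of the substitution holds regardless of the explanation.

The remedy applies to N-terminally tagged TUB4 in the Columbia background, expressed alongside the native tubulins. Other GFP-tubulins can also perform poorly in roots, but other isotypes, tags and species need their own tests.

For a live survey that includes roots, build GFP-TUB4 T166A under the TUB4 promoter. Inspect each organ of interest, compare root elongation and twisting with untransformed plants, and confirm dynamics with an independent marker. Then use that line throughout the survey.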